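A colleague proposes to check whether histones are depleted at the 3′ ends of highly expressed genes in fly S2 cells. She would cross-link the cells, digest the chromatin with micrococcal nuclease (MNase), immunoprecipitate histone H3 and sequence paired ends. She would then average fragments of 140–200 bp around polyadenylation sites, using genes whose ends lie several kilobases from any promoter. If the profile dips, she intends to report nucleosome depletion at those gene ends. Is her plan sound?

Her plan is sound, and the reason lies in which part of the gene she is studying.

A dip in nucleosome-sized fragments does mislead in some places. In cross-linked S2 cells and budding yeast, many promoters that look depleted release histone-associated DNA shorter than 140 bp under light MNase digestion. A 140–200 bp filter discards that DNA. A claim that such a promoter lacks histones therefore needs a very light digest, H3 or H4 immunoprecipitation, deep sequencing and a separately normalized profile of the short fragments. The same signal appears at gene ends in yeast.

It does not appear at gene ends in S2 cells. Her sites are also far from promoters, so a neighboring gene's start will not contribute to the average.

She should confirm that her window brackets the nucleosome peak, scale the retained fragments to counts per million, align the genes by polyadenylation site and direction of transcription, and compare the ends with the flanking DNA. If the profile dips, she should report nucleosome depletion as planned.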